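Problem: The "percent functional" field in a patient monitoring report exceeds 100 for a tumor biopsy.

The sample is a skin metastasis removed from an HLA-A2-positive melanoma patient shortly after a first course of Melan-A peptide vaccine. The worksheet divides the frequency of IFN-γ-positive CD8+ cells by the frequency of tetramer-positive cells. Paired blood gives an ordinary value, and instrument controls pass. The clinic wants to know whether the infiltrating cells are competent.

Likely cause: The worksheet assumes that tetramer finds every specific cell. Self-reactive tumor cells of the CD8+ lineage may have too few receptors, or bind too weakly, to stain. Prolonged exposure to concentrated peptide can nevertheless push them over the IFN-γ threshold. Excess producers are therefore compatible with poor function.

Action: Remove the field, and do not cap it at 100. Report both frequencies after subtracting their controls, including cells with reduced CD3 and CD8. Add relative detection, defined as tetramer percentage over IFN-γ percentage. A biopsy value below one, with blood close to one, suggests staining failure in the lesion.

Answer the competence question with IFN-γ intensity, TNF-α and CD107a among producers, remembering that patient blood may itself be impaired. If material allows, run tenfold peptide dilutions, confirm a plateau, and normalize to the highest dose. An earlier decline in the biopsy indicates lower functional avidity.

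Limits: This explanation rests on narrow mouse evidence. Check it by passing blood cells through the biopsy digestion and measuring surface T cell receptor on unstimulated cells. Neither assay provides a complete count.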